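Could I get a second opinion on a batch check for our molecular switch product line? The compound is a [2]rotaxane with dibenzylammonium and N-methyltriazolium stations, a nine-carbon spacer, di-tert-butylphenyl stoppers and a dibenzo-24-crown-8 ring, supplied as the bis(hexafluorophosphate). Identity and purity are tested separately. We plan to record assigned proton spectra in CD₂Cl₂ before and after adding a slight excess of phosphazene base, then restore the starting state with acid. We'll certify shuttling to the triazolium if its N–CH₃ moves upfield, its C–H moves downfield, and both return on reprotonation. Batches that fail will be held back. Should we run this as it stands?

The test relies on the crown leaving the ammonium once it is deprotonated and settling on the triazolium. There, hydrogen bonding to the ether oxygens should move the C–H downfield, while the catechol rings can shield the N–CH₃. What matters is whether anything added could imitate or hide that pattern.

The phosphazene could also remove the triazolium C–H proton. However, the ammonium should react first, even when stabilised by the crown, and a slight excess of an ordinary P1 base should generate very little carbene. Traces could erase the C–H signal through deuterium exchange, but CD₂Cl₂ is a poor deuterium donor. The solvent can also react with strong bases to release chloride, though that should be minor over the time needed for routine spectra.

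Protonated phosphazene accumulates and might compete for the ring, but it is bulky, and the crown is already threaded and held on by the stoppers. Changes in ion pairing could move the C–H without any shuttling. Yet hexafluorophosphate binds weakly, the neutral base introduces no new anion, and pairing is unlikely to produce the opposing methyl shift as well. Simple loss of the ammonium charge should have little direct effect across nine carbons.

The acid does introduce an anion, which may leave the restored peaks slightly displaced from their original positions. At the amount needed to neutralise the base, it should not overcome the crown's strong preference for dibenzylammonium in this solvent, so the return should remain clear. Free thread and other contaminants are covered by the separate purity testing.

None of these risks is likely to pass a bad batch or fail a good one. The two opposing, reversible shifts can be read as shuttling with good confidence, and the check should be run as it stands.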